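Anyone running biofilm assays would suppose that dilution wipes the slate clean. From today's reading, it doesn't. Acinetobacter from a still starter lays down far more biofilm than an equally dense inoculum from a shaken one, probably because signalling molecules built up beforehand. More broadly, cells can go on behaving as their previous home taught them.

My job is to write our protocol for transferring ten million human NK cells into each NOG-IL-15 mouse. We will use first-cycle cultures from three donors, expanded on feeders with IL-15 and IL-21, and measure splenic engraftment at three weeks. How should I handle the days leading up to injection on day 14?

Those days are unspecified, and a standard dose won't cancel their influence. My expansion flask is the starter, cytokine exposure is the stillness, and the mouse is the assay. But carryover that helps a biofilm experiment could hurt mine. Cells fed until harvest can bring on acute weight loss, probably through persistent activation, and I could lose the recipients of a particularly reactive donor.

So I want the state to subside. For NK cells, two to four days with no cytokines can avert the loss and still allow equal engraftment. I'll grow extra, wash on day 12, omit even IL-15, and recount at harvest. The mice get 0.9 Gy on day 10, as this strain handles 1.5 Gy badly. Others' results conflict, so I'll first check each donor with daily weights and irradiation-only controls.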